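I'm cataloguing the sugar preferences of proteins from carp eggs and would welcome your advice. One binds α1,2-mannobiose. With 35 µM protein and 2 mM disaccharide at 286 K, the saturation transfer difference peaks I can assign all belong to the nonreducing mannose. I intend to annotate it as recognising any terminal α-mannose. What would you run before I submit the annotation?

I would run methyl α-mannoside and α1,6-mannobiose alongside a fresh sample of your original sugar. Your annotation predicts that all three will bind, and you haven't yet tested that. The reducing mannose could be holding on through hydroxyl groups while its resolved protons, including H2 at the linkage, receive too little saturation to show. Losing just 1.4 kcal/mol of such contacts weakens affinity about tenfold, enough to make weak binding undetectable.

Keep your concentrations and temperature, saturate for 2 s, and give each sugar its own tube so that competition cannot hide one. Then choose the annotation as follows.

- If every sugar responds, terminal mannose is sufficient, although affinities may vary.
- If only α1,2-mannobiose responds, provisionally include the second mannose and its linkage.
- If both disaccharides respond without the mannoside, suspect additional contacts that accept either linkage.
- If only α1,6-mannobiose fails, suspect steric obstruction.

Quote the 2 mM concentration with any negative result, and verify the preference with an independent affinity measurement.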